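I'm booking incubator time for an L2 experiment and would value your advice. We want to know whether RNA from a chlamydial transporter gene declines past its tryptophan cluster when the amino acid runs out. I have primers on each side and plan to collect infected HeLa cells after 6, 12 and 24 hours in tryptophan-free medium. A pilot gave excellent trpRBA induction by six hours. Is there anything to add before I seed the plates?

Add a stronger treatment and a control that reports polarity directly. Your time course could reach full persistence and still miss the effect, as withdrawal alone can with ytgCR. Induction of trpRBA would give you no warning.

Give one set of wells 120 µM indolmycin in tryptophan-free medium between hours 8 and 28 of infection to inhibit tRNA charging. Harvest matched vehicle and replete wells with them. Set up interferon-gamma as independent confirmation, after finding a suitable dose and schedule for your HeLa line.

Read ytgD:ytgA first. It is low even in fed bacteria, so you need a further reduction. Only then interpret the transporter's 2^(Ct5′ − Ct3′), provided both primer pairs are 95–105% efficient. Base any negative on the indolmycin wells, because a shift across the operon does not assure one within a gene.

Run equally spaced groEL_1 and ompA assays for specificity, and shorten treatment as far as the positive control allows. Nobody has defined the severity needed, and the supporting evidence is narrow, so include ytgCR to check how your treatments compare.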